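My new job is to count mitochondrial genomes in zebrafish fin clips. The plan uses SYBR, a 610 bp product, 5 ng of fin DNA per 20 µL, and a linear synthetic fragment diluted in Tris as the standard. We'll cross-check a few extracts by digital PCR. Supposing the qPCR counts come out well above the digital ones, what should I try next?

I'd be tempted to reorder the standard, but a replacement would share one feature with the original: it would react almost alone, while the sample target is surrounded by other material. Whenever surroundings affect a response, a calibration made in one setting misreads another, however straight its line.

Here the fin wells hold 0.25 ng/µL DNA and the standards next to none. In long microbial SYBR assays, such sparse wells can amplify less efficiently, for reasons still unproven. Late standards would make my fish seem richer in mitochondrial DNA than they are. For fin DNA and this fragment, that's only a suspicion, so I need a test.

I'll export fluorescence without baseline subtraction and have LinRegPCR estimate each well's efficiency, since the standard curve's slope can hide a gap. Then I'll add pUC19, checked for primer sites, at 0.05 ng/µL final to the mix used for standards, samples and blanks, alongside a no-carrier set. If I'm right, the standards' efficiencies should rise to meet the samples', and the counts should fall towards the digital values.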